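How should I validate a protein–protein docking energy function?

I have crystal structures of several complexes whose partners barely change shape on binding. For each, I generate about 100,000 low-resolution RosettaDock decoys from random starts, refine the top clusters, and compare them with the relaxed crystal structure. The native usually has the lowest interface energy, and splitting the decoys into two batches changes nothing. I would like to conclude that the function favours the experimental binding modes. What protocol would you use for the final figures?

Best answer: Generate the competitors by replica exchange before refining them. Your native begins in its funnel, while each short search stays near its random placement and must land within about 3–4 Å interface RMSD of a funnel for refinement to find it. Even 100,000 decoys can miss basins deeper than the native. Polishing clusters only improves what you reached, and two batches can agree because both missed the same basin.

1. Set up low-resolution, rigid-body replica-exchange Monte Carlo with unbiased moves in RosettaScripts. Hot replicas escape, and cold ones explore minima.
2. Choose three temperatures from a pilot, running from mostly bound to mostly unbound, with overlapping energy distributions and about 25% swap acceptance.
3. Penalise centre separation harmonically beyond R1 + R2 + 8 Å, where each R is a partner's largest centre-to-surface distance.
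4. Run four independent, randomly started simulations of five million steps, attempting swaps and saving every 1,000. Cap the contact reward at −10 Rosetta units in two, since uncapped scoring overfavours large interfaces and capping erases local differences.
5. Discard the hottest level and poses with interchain scores above +10. Refine all the rest, as low-resolution ranking is unreliable.
6. Superimpose the same monomers on the crystal complex and run 1,000 identical refinements as the reference.
7. Plot interface energy (complex minus separated partners) against interface RMSD. Measure native recovery by counting decoys below both the reference's median energy and its 75th-percentile RMSD.

Look for repeated binding and unbinding, agreement between independent simulations, and densely populated funnels. Pass a target only if the search converges and the native stays clearly lowest. A clearly deeper false basin from any search means failure. Everything else is inconclusive.

Passes remain provisional because the coarse score can steer away from all-atom minima. The evidence covers older energies with fixed backbones, and the false-pass rate is unknown. ZDOCK followed by identical refinement provides a cheap, though gentler, cross-check.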